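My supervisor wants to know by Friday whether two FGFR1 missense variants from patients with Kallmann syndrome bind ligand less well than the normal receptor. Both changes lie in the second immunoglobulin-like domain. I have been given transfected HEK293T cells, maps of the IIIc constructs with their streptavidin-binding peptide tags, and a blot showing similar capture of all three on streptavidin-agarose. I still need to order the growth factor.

A ligand band from boiled beads contains whatever held on to the receptor plus whatever held on to the resin. With FGF1 on streptavidin-agarose, the second contribution can be large enough to hide a patient variant's defect, and subtraction will not save me if it dominates. So I am ordering FGF2, even though its greater positive charge would ordinarily make me wary.

I need four tubes per replicate: normal receptor, the two variants and an equal amount of unloaded resin. Into each goes 5 µg FGF2, with no heparin needed. After an hour at 4°C, I will rinse with lysis buffer containing 0.3% Nonidet P-40, follow with PBS and blot the eluates for ligand and receptor.

These conditions have not been widely tested, so I will read the unloaded lane first. If it is weak beside the normal receptor, I can deduct it from each ligand band and divide by the corresponding FGFR1 band. A variant that looks normal on Friday will still need testing at lower doses, where saturation is less likely to conceal weaker binding.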